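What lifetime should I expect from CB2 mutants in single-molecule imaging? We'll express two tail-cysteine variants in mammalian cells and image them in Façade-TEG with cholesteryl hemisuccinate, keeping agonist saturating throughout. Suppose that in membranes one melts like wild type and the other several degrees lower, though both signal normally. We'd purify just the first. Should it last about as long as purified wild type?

Best answer: People often worry about losing the stabilising ligand during purification, but constant saturation takes care of that. What your forecast does assume is that a comparison still holds after the material around the protein has been exchanged. That material bears some of the burden of keeping a protein folded. Replace it, and a silent mutation may become costly, or a costly one silent.

You are exchanging a bilayer for detergent, and CB2 shows both effects. Without its palmitoylated helix 8 cysteine, it has normal stability in membranes, but after purification is about as frail as unmodified receptor from bacteria. The palmitate may hold the tail against the micelle, although nobody has established that. Substituting a nearby cysteine costs around 8 °C in membranes and very little in detergent. If those are your two variants, expect the first to be short-lived, with the useful one left in the freezer.

Membrane melting can give you the order backwards, and it can't tell you which cysteine is acylated. Purify both variants beside wild type in your imaging detergent, holding agonist and cholesteryl hemisuccinate constant. Warm them to 40–42 °C, chill aliquots at intervals, and divide each background-subtracted activity by its starting value. Let those curves decide.

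For the site, digest wild type and both mutants with trypsin or chymotrypsin and look by tandem mass spectrometry for cysteine plus 238.23 Da. Leave out reduction and alkylation, since reductants can strip the palmitate. Keep the cysteine that carries it and replace the other.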